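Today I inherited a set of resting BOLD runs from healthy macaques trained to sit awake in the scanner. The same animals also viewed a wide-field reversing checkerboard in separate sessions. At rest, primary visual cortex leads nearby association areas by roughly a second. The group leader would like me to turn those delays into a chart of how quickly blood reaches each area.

The usual approach equates delay with arrival, but that ignores how long each area's vessels take to respond. In humans, arrival differs by about half a second at most, while response timing varies by seconds. My working explanation is therefore slower local responses. Human findings conflict between labs, and I must check whether this holds in macaques.

I will filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and maximize corr[voxel(t+τ), gray matter mean(t)] over ±6 seconds. Peaks must exceed about 0.3, a cutoff I will verify against an autocorrelation-adjusted null.

The checkerboard matters most, since it drives visual cortex almost simultaneously. I will map its lags against the activated region's mean, center both maps, correlate shared voxels, and test Fisher-transformed correlations across runs. A match would mean the ordering can appear without anything traveling.

Regressing out the global signal is unlikely to erase these delays, since individual networks can carry them too. Lag alone cannot isolate arrival, so if the maps agree I will label the chart as probable hemodynamic response timing.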